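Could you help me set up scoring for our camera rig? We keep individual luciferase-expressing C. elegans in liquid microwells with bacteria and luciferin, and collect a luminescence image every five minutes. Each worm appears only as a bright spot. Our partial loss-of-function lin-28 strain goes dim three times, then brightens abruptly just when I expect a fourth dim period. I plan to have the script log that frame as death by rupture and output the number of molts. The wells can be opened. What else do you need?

Before coding that rule, look at the worms' heads. Brightening that replaces a dim period can mark a molt with unshed pharyngeal cuticle, whether a camera or a plate reader collects the light. Your script could lose a molt and declare a living animal dead.

End the next recording after the brightening. Open the wells and retrieve affected worms by position, along with any of the same strain that recorded normally. Worms from agar are no substitute, since the defect may arise only in liquid.

Under differential interference contrast, check for old cuticle tethered through the mouth plug or a partly torn-out pharynx. Then check for tissue extruded through the vulva, which would support rupture. Late-stage embryos inside argue against immediate death.

Have the script number molts within each worm, distinguish brightening that replaces a dim period from brightening after one, and output separate attempted and completed counts. Confirmed shedding failures here score four and three.

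This interpretation comes from endpoint images of lin-28; lin-46 animals, so leave events unassigned until your microscopy confirms it, and report your microwell conditions.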